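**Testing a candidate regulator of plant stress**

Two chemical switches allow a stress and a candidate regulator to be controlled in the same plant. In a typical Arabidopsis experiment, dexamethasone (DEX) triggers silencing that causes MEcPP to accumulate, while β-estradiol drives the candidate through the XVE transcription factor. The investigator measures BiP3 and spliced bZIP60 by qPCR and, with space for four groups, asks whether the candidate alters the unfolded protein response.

The first experiment should include the parental silencing line given both inducers. Estradiol can suppress these markers in plants lacking XVE, with silencing and MEcPP unchanged. Treating a single line with neither, either or both compounds can therefore suggest false protection or conceal an enhancement.

Postpone the unstressed baselines and give DEX to all four groups together:

| Line | Vehicle | Estradiol |
|---|---|---|
| Parent | Group 1 | Group 2 |
| Both constructs | Group 3 | Group 4 |

Apply estradiol after germination to avoid stunting, using the lowest dose and shortest exposure that reliably induce the protein. Calculate y = Ct(reference) − Ct(marker) per replicate, then average by group. The candidate's log2 effect is (y4 − y3) − (y2 − y1). Test it as the genotype × estradiol interaction in a two-way ANOVA and report its confidence interval.

Confirm comparable silencing, and compare groups 1 and 3 for leakiness or insertion effects. DEX induction must already be established, since this layout cannot measure it. Evidence for the suppression is limited, so judge its size from y2 − y1. If estradiol nearly abolishes the response, use independent constitutive overexpressors.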